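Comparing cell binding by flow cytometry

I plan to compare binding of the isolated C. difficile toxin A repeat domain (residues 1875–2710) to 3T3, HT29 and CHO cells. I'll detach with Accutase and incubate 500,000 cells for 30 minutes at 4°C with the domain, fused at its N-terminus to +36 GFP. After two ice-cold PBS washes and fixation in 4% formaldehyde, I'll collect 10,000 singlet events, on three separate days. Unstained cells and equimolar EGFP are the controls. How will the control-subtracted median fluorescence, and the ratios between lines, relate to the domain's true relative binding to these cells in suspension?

I first want to know what could hold this fusion on a cell. The repeat domain binds surface carbohydrates, but +36 GFP is a strong cell binder in its own right. Its dense positive charge sticks it to heparan sulfate and other surface polyanions. Working at 4°C suppresses uptake but leaves that adsorption intact, and two PBS washes won't remove it well. Stripping it usually takes a competitor such as heparin.

Would my controls account for that? Unstained cells give me autofluorescence. EGFP has a net charge of roughly −7 and barely sticks, so subtracting it leaves essentially all the tag's contribution in the result. To be harmless, that contribution would have to be small beside the domain's binding. With such abundant anionic sites, I expect it to be comparable or dominant, especially on a line that binds the domain weakly.

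Could it cancel in the ratios? Even an equal addition distorts them. As an illustration, true signals of 10 and 2 become 30 and 22 if the tag adds 20, turning a fivefold difference into about 1.4-fold. These lines also needn't match in surface area or proteoglycan content, so their order could change. A +36 GFP-only control would expose the problem, but I wouldn't trust subtraction to repair it, because tag and domain can bind cooperatively when joined.

I therefore expect the corrected medians to overstate the domain's binding, with all three lines staining brightly and the ratios substantially reflecting their capacity to bind a polycation. True differences will probably be compressed and may be reordered. I would remake the fusion with ordinary EGFP, or lightly label the domain with a hydrophilic dye, then titrate it and check competition with excess unlabelled domain before comparing lines.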